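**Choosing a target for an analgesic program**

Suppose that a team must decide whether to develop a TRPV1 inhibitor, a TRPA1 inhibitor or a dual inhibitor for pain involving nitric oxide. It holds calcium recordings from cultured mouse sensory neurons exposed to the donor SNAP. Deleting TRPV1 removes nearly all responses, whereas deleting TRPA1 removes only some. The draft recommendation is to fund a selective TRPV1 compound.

The recommendation assumes that a drug will reproduce a deletion. With SNAP, that assumption can fail badly. Neurons lacking TRPV1 can lose almost all of their TRPA1-mediated response too, perhaps because TRPV1 activity maintains TRPA1 expression or function. An acute TRPV1 inhibitor can leave roughly two thirds or more of the slow responders. A positive mustard oil control does not exclude this problem, since strong stimulation can conceal poor sensitivity.

Before choosing a target, establish what each channel carries.

1. Score five-minute SNAP applications using the first valley after the background peak in the fold-change distribution. Classify onset as fast or slow around one minute, checking the observed latencies.
2. Treat wildtype neurons with the TRPV1 antagonist BCTC at 1 µM or the TRPA1 antagonist AP-18 at 100 µM, from three minutes before stimulation.
3. Run a matched pilot in each knockout, measuring both response size and frequency.
4. Set blockade beside deletion. This matters most for the investment, because a component that survives effective BCTC treatment will probably survive the proposed drug.
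5. Activate the PKA and PLC pathways in TRPV1 knockouts with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes. A gain in slow responses over untreated cells indicates that the partner remains recruitable.
6. Confirm that sensitized double knockouts stay near background, around one cell in a hundred, while responding to ATP.

If slow responses survive blockade and return with sensitization, dual inhibition deserves testing. In sensitized animals, removing either channel alone may be insufficient to reduce pain from nitric oxide donors.

The knockout collapse rests on narrow evidence, its mechanism is unproven, and laboratories do not all agree. The team should verify it with its own cells and stimulus. It cannot be predicted from agonist weakness, as substantial lidocaine and hemin responses persist without TRPV1.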